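Dear colleague,

Five Cas9 nicking sites in a row break more replicating DNA in frog egg extract than one does. Yet the repair that the experimenter hopes to watch can then vanish, probably because Cas9 stays attached and blocks it.

Builders of DNA origami face something similar. A modest share of sulfur-modified nucleotides shields their folded particles from serum enzymes, but a large share spoils folding and survival, possibly by loosening base pairs. In both cases, strengthening one step damages the final result. That brings me to your plan.

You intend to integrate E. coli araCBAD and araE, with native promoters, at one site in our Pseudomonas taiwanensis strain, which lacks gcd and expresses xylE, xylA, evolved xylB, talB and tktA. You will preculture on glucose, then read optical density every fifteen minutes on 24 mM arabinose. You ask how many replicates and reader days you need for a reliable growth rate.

You are also strengthening one step without a milder comparison. AraE is your row of extra sites, meant to secure uptake but capable of costing growth. The mechanisms differ, but in this strain even one copy can produce long, scattered lags, probably from excessive expression. The cells that finally grow may be araE mutants, so more replicates would only refine the rate of the wrong genotype.

Other groups have had mixed results, so spend your wells on checking. Build araCBAD alone, which can support good growth here, and run, say, three independent clones of each design on both sugars. Book a full week, and record lag separately from the slope of ln(OD) against time. If wells take off late and unevenly, leave expression levels alone, retest colonies from them, and sequence the cassette. Then choose your final replicate number from the scatter of the design that starts promptly.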